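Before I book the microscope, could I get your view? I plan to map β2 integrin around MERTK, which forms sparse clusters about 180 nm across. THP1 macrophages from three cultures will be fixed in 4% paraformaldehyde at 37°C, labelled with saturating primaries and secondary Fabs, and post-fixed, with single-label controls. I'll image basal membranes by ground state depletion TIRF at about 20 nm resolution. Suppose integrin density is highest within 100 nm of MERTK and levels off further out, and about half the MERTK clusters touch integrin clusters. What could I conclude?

The two observations carry different weight. The density profile contains its own reference, because the distant plateau shows how much integrin would be expected without any relationship to MERTK. Since MERTK clusters are sparse, that plateau should be well defined. A resolution of 20 nm is also ample for 180 nm clusters, although the labels add roughly 10 to 20 nm of positional uncertainty.

The first risk is chance contact. Integrin is abundant, and a 180 nm object could touch an integrin cluster quite often even if placed at random. At roughly five to ten integrin clusters per square micrometre, each about 100 nm across, chance alone would give contact for roughly a quarter to a half of MERTK clusters. The touching fraction therefore needs comparison with MERTK positions randomised within the same cell footprint, which requires no extra imaging. Random placement would give a flat density profile, however, so it cannot explain the peak.

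The second risk is proximity created by labelling. Antibodies can patch incompletely fixed proteins, but warm fixation before staining, monovalent secondary Fabs and post-fixation leave little scope for rearrangement on this scale. Bleed-through could also produce a short-range peak, but it would have to be substantial and would show in the single-label controls. Neither is a likely explanation.

The supported conclusion is that β2 integrin is locally enriched at or beside MERTK clusters in the basal membrane of these adherent THP1 macrophages, consistent with shared or adjoining nanodomains. Report the peak relative to the plateau for each culture, and give the roughly 50% contact figure alongside its randomised value. This establishes spatial association, while direct binding or functional cooperation would need other experiments. The plan is sound for that mapping aim, and the microscope is worth booking.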